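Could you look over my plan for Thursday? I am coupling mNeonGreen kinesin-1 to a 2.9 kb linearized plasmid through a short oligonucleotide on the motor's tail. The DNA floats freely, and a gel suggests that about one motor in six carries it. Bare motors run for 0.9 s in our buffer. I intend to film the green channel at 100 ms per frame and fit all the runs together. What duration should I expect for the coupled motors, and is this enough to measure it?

Put a far-red dye on the DNA and score two-color runs separately. Expect them to last roughly 1.2 to 1.4 s, a difference that your uncoupled majority would hide in a pooled fit.

A drag calculation would predict 0.9 s, since the force is far below a piconewton. However, this DNA diffuses about ten times more slowly than the motor, so a detached motor probably lingers and rebinds within a single frame. Two runs then count as one.

Choose illumination, movie length and microtubules that would accommodate a doubled mean. Fit both populations with the same minimum duration, using green-only runs as your control, and bootstrap the ratio R of their means. Then p = 1 − 1/R estimates the fraction of escapes prevented, assuming brief gaps and unchanged intrinsic detachment.

Confirm that speeds match and that DNA alone does not stick. The size is uncertain and rebinding is only inferred, so test whether shorter DNA reduces R. If you later anchor the DNA, drop this factor, because tension exposes detachments as backward slips.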